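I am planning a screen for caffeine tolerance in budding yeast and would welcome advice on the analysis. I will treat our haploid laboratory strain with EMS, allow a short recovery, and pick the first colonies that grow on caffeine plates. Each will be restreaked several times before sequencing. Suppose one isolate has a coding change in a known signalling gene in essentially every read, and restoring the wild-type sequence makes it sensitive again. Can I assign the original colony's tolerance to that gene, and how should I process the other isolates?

Colonies in a screen like this arise when EMS damage becomes a permanent mutation in a cell, which then divides on the selective plate. What its descendants inherit depends on ploidy and on how they reproduce. In a diploid animal picked in the first generation after mutagenesis, new mutations are heterozygous. Two recessive ones can produce a phenotype together and then separate during breeding, so a later line need not explain its founder.

Your cells are haploid and are propagated by mitosis. The founding cell has no pair of heterozygous mutations, and restreaking passes its genome on as a whole. The standard analysis is therefore the right one.

1. Purify each isolate from a single colony, retest it at the screening concentration of caffeine, and freeze it.

2. Sequence the isolates and the untreated parent to about 30-fold coverage. Use the established cultures for DNA.

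3. Call variants with ploidy set to one. Remove those found in the parent, and keep well-supported changes present in nearly all reads.

4. Annotate the coding changes. Give priority to genes hit in several independent isolates, followed by damaging changes in pathways already connected with the caffeine response.

5. Replace the leading variant with the wild-type sequence at its own locus. This works whether the mutation removes or increases the gene's activity.

6. Spot serial dilutions of the parent, the mutant and the repaired strain on plates with and without caffeine. With the correct gene repaired, expect growth on caffeine to fall to the parent's level.

The isolate you describe would already have passed that last step. Assign its original colony's tolerance to the signalling gene, and run the remaining isolates through the same pipeline.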